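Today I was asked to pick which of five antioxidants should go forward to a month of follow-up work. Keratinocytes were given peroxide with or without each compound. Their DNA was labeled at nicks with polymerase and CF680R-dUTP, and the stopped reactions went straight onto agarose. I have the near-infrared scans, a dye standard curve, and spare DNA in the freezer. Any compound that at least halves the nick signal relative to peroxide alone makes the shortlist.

A shortlist drawn from these scans could discard compounds that work. CF680R-dUTP carries fluorescent impurities that travel with genomic DNA, however far ahead the free nucleotide runs. Suppose a compound lowers the true signal from 10 to 4, while impurities add 5 to each lane. I would see 9/15 and wrongly reject it. The standard curve cannot help, since it converts all fluorescence into apparent label.

So the existing intensities are upper bounds, and I need to relabel the spare DNA. Every stopped reaction will go through a P30 gel-filtration spin column before loading, which holds back small molecules and lets DNA pass. I'll include no-DNA and no-polymerase tubes with full dye, and run both with and without cleanup. If the cleaned controls aren't nearly blank, I'll purify again.

Then I'll subtract the no-polymerase intensity and divide by both the in-gel calibration slope and the DNA in the band, measured after cleanup because recovery varies. Only those values, taken relative to peroxide alone, will decide which compounds pass.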